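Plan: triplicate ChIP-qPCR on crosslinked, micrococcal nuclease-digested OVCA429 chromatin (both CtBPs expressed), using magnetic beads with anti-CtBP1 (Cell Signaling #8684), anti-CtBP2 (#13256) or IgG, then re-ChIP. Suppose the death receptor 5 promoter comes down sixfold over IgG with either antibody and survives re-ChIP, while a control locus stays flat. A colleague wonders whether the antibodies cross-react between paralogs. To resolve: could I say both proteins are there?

I start with what would have to be true for the colleague's worry to overturn the result. CtBP1 and CtBP2 are roughly 80% identical, so cross-reaction is a fair question, and neither IgG nor the flat locus tests it. Re-ChIP doesn't settle it either, since two antibodies recognising one protein could recover the same fragment twice.

For the conclusion to be wrong, though, one paralog would have to be essentially absent from the promoter, and its antibody would have to bind the other well enough to give the same sixfold enrichment. A little cross-reaction would be unlikely to do that. These antibodies are sold as reagents for the individual paralogs, and the proteins have divergent regions that allow them to be distinguished, although I can't verify specificity from catalogue numbers alone. Both proteins are also expressed here, bind the same PXDLS-type recruitment motifs and form mixed oligomers. I would be more surprised by the exclusion of one than by the presence of both.

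I also wonder about the first antibody carrying over into the re-ChIP, where fresh beads could recapture it. That could be large enough to mimic co-occupancy if elution leaves the antibody functional, so I would include IgG or beads alone in the second round. It would not explain the two separate single ChIPs, however, and the flat control locus argues against general stickiness.

So yes, I would say that both CtBP1 and CtBP2 associate with the death receptor 5 promoter in OVCA429 cells. With a clean second-round control, I would add that they occupy at least some of the same chromatin fragments, without claiming direct DNA binding or a heterodimer. To answer the colleague directly, I would check each antibody by immunoprecipitation from single-knockdown lysates, expecting it to confirm that reading.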